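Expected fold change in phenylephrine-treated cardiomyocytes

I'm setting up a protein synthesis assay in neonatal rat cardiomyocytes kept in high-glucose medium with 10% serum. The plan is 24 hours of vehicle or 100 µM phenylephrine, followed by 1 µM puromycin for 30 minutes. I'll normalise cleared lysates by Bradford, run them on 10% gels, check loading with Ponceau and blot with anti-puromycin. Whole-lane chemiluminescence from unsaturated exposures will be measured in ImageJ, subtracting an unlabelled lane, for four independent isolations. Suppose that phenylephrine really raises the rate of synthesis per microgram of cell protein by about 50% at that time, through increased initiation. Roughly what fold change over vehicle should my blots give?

Puromycin attaches to nascent chains on elongating ribosomes, so the whole-lane signal reflects how much translation is under way. If initiation rises by 50% with elongation speed unchanged, about 50% more ribosomes are making chains per microgram of protein, and about 50% more chains acquire the label.

Because puromycin terminates the chains it labels, it is reasonable to ask whether it would give a different ratio from amino acid incorporation. That would require a dose high enough to disrupt translation substantially and unequally, or a large difference between groups in puromycin uptake or loss of labelled peptides. A 30-minute pulse at 1 µM is light labelling that leaves most translation running. Truncation, peptide degradation and small fragments running off a 10% gel should remove a similar fraction of signal from both groups, so they largely cancel in the ratio. Each labelled chain carries one puromycin, and a rise in initiation increases the number of chains, which suits this readout well.

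Loading equal protein matches your definition of the rate per microgram, so hypertrophy needs no further correction. Unsaturated exposures and subtraction of the unlabelled lane guard against compressing the ratio. Calculate it within each isolation, with the paired samples on the same blot, and then average the four values.

Your blots should give about 1.5-fold over vehicle, with individual isolations scattering perhaps from 1.3 to 1.7 as a rough estimate.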